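A microbiologist following cultures by their heat output would naturally assume that an additive is harmless if early growth is unchanged. But I read that this rate blends top speed with apparent affinity for food, whose changes can cancel, and that later phases may respond quite differently. Each needs its own estimate. A single figure can evidently conceal what its ingredients are doing.

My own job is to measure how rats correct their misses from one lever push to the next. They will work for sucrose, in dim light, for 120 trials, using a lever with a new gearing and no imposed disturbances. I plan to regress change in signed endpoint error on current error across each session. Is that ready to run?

I would be fitting one slope to a record that may hold two processes, and a sluggish one can mask a brisk one. Like the culture, the rat probably passes through phases, first learning the gearing and then correcting its own scatter. Here I expect domination more than cancellation. In people, large early errors of one sign drag the rate down. If rats are similar, I would mistake acquisition for weak correction.

So the analysis isn't ready, because the rate should come from steady-state trials. For each rat I'll take the robust mean error of the last ten trials, extend backward one trial at a time, and keep the window whose mean has the narrowest 95% confidence interval. I'll run the regression there, robustly and with an intercept, and report minus the slope. The plotted window should be flat and near zero, and a higher rate than the whole session gives would support my suspicion.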